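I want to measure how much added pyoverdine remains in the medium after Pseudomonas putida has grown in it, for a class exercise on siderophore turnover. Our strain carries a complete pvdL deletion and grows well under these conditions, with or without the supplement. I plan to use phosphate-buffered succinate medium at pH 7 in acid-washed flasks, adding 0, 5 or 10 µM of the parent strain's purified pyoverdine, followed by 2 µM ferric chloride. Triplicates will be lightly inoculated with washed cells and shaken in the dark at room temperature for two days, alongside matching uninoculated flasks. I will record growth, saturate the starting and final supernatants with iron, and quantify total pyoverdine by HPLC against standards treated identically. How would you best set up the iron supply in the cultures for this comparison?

Ferric iron is poorly soluble at pH 7, particularly in phosphate, so its form will differ among your flasks. Pyoverdine binds it very tightly, one to one, and you are adding 5 or 10 µM before only 2 µM iron. That order and excess favor a soluble complex. In the flasks without pyoverdine, some iron will probably precipitate and be less available.

Would that difference affect your answer? It could matter if you were trying to explain a growth benefit from pyoverdine. Your measurement, though, compares starting and final pyoverdine at each dose, against uninoculated flasks with the same iron chemistry. The unsupplemented culture mainly shows whether anything else the cells release overlaps the HPLC peak, and you already know that it grows well. Adding citrate or another chelator to keep its iron dissolved would introduce a competing ligand without improving that comparison.

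The cells will also change the proportion of pyoverdine that carries iron. Since iron quenches its fluorescence, a direct fluorescence reading could confuse a change in loading with a change in amount. Saturating every sample and standard before HPLC removes that ambiguity. New synthesis cannot conceal a loss, because the pvdL deletion prevents it, and a light, washed inoculum brings in very little of anything. Darkness limits photochemical damage, while the uninoculated flasks account for spontaneous breakdown, sticking to glass and evaporation.

Nor does the small iron dose mean that 2 µM pyoverdine must disappear. Fluorescent pseudomonads generally release the iron in the periplasm and export the siderophore for reuse. I would expect much of it to remain, although I cannot predict how much these cells will retain or alter over two days. High recovery would be a useful result for your class, and any loss should be described as removal from the medium.

I see no reason to change the iron supply. Add the pyoverdine first and then 2 µM ferric chloride, identically in inoculated and uninoculated flasks, just as you proposed.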